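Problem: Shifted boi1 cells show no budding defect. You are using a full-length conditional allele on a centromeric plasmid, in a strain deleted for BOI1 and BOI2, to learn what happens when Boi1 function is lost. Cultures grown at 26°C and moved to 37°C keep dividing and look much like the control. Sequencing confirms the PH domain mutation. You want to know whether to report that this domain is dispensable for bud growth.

Do not report that yet, because the protein may still be working. Such alleles can be restrictive at 35°C and permissive at 37°C, possibly because hotter cells make more PI(4,5)P2, which helps the impaired domain bind membranes.

Spot dilutions of mutant and parent at 26°C, 33°C, 35°C and 37°C, using measured temperatures, and compare them after two days. Repeat the microscopy where only the mutant fails, most likely 35°C. Do not count on a hotter shift or on integration to tighten the phenotype. These alleles have been recovered only on plasmids.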